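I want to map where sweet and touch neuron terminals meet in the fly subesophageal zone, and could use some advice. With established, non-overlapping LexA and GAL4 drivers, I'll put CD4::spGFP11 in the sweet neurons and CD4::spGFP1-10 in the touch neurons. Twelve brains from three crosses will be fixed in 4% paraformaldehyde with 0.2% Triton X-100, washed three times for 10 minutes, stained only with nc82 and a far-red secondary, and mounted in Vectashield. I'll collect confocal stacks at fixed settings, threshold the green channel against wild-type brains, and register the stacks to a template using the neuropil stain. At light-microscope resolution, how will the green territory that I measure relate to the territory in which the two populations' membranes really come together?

The two CD4-tethered fragments can assemble into GFP only where their membranes lie within a few tens of nanometres of each other. Because your drivers don't overlap, no cell makes both, so reconstitution requires a sweet neuron to meet a touch neuron.

Wild-type brains account for autofluorescence, but they wouldn't reveal a fragment glowing by itself, so could that enlarge your map? The spGFP11 fragment is a short peptide with no chromophore. The spGFP1-10 fragment contains the chromophore-forming residues, but is essentially dark until the eleventh strand completes the barrel. It mainly causes trouble when an anti-GFP antibody recognises the unpaired fragment and lights up the whole arbor. You are imaging native fluorescence, with only nc82 and a spectrally distant far-red secondary, so that route is absent and lone fragments should contribute negligibly.

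Reconstituted GFP retains fluorescence through ordinary paraformaldehyde fixation. The confocal will blur each contact to roughly 0.25 µm laterally and 1 µm axially, merging close neighbours into patches, and your threshold will set their exact edges. Since CD4 is distributed over the membrane, the signal reports apposition whether or not there is a synapse, which suits your question.

At light-microscope resolution, then, the green territory should closely match the territory where the two populations' membranes come together, and your twelve registered brains will show where in the subesophageal zone they consistently meet.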